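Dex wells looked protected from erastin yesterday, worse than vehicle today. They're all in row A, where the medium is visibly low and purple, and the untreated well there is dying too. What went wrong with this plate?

Row A almost certainly dried out. Edge wells evaporate fastest, concentrating salts and drugs, and purple medium means it has turned alkaline. Since the untreated well is dying too, you can't trust either day's dex result.

For the repeat:

1. Fill the perimeter wells with sterile PBS (200 µL for a 96-well plate) and use only inner wells, with 150 to 200 µL of medium.
2. Scatter dex and vehicle replicates across rows, including erastin plus 1 µM ferrostatin-1 to confirm ferroptosis.
3. Top up the incubator pan, seat the lid fully, and keep the plate away from the door and fan.
4. Read at both time points again, since dex could shift the timing of death.

If full inner wells also look purple straight from the incubator, check the CO2 supply.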